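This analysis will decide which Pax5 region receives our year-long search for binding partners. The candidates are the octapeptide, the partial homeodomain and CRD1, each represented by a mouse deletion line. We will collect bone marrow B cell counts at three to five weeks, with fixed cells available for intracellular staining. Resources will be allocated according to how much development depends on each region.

The ranking must account for protein dose. Octapeptide and partial homeodomain deletions leave Pax5 levels unchanged, so those homozygotes will be compared directly with wild type. Removing CRD1 raises pro-B cell protein two- to threefold, and homozygotes alone could undervalue it.

For CRD1, we will therefore add Δ/− and +/− mice from a Δ/+ by +/− cross, analysed alongside Δ/Δ and +/+. The Δ/− genotype has nearer-normal protein and a stronger defect. Compensation in homozygotes is the probable explanation, but early shortage from a single copy may also contribute, and +/− cannot exclude this.

We will count pro-B cells without relying on CD19, together with pre-B and immature B cells. Pax5 will be measured at matched stages using an antibody to a retained region, with background from non-expressing cells subtracted. All values will be expressed relative to +/+.

We will rank the regions twice, once with each CRD1 dose, listing protein levels beside the counts. A region that leads both rankings gets the screen. If the leader changes, we will report the ranking as dose-dependent and pilot both candidates.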